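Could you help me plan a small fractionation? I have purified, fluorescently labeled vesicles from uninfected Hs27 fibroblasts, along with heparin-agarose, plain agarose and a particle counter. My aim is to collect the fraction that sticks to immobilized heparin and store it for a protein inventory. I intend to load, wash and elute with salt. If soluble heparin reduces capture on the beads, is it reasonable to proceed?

Your binding partner is immobilized heparin, and you are inferring nothing about attachment to cells. Heparin binding is therefore exactly the property to measure.

Trouble arises when that property is used to identify a cellular receptor. These preparations bind heparin, and it partly blocks their attachment to Hs27 cells at 4°C, yet digesting heparan sulfate from either surface raises attachment about 2- to 2.5-fold. Results are mixed across labs, so anyone asking that question should check mock-treated against heparinase-treated cells, with unsaturated imaging that allows a several-fold rise or a fall. Your fractionation can follow the ordinary procedure.

1. Save some starting material, so that you have an input against which to calculate recovery.
2. Equilibrate the heparin-agarose in a neutral buffer at physiological salt concentration, and put the vesicles in the same buffer.
3. Mix vesicles and resin gently, following the supplier's guidance on loading. Run an equal aliquot on plain agarose to reveal sticking to the support.
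4. Include a small parallel sample with soluble heparin. Reduced capture, together with little binding to plain beads, supports capture through the immobilized heparin.
5. Collect the unbound material and wash with loading buffer. Keep these fractions so that you can account for the input.
6. Elute with increased salt according to the resin instructions, then exchange the eluate into your storage buffer.
7. Measure particles and fluorescence in the input, unbound material, washes and eluate. Include a blank from resin without vesicles, and multiply concentrations by volumes to compare totals.

Go ahead with the capture, label the eluate as the heparin-binding fraction, and use it for your protein inventory.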